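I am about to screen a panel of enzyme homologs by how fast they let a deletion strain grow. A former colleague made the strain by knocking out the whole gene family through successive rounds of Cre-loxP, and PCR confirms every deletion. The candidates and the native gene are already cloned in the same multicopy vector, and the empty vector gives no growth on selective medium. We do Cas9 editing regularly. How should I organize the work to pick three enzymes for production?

Start remaking the strain now, since editing is routine for you. Repeated Cre recombination can rearrange chromosomes in ways your PCRs would miss. If such damage restricts growth, strong and weak enzymes will stall at the same rate. Your positive control will stall there too, so the screen will appear to have worked.

Use Cas9 to make only the required deletions in a healthy parent, ideally your production strain, and cure the guide plasmids. Repairing one suspected fault in the old strain may leave others behind.

Meanwhile, run the decisive control. Grow the true wild type beside the old host carrying either empty vector or the native gene, all in the screening medium. Take each exponential slope of ln(OD) versus time, and divide the native-gene slope by the wild-type slope. A modest shortfall may be plasmid burden. A large one, with dissimilar homologs tied, points to the host. Good recovery with clear separation means the old strain is usable after all.

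Check the new host likewise, screen the entire panel, and measure product and by-products before picking three.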